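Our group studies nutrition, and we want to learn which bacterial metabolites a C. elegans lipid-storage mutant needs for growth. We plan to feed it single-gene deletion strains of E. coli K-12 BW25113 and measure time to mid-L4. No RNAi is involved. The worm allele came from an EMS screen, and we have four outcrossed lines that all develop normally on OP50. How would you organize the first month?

Begin by establishing how your worms grow on the parental bacterium. OP50 is a B strain, and moving to K-12 food can uncover mutations left by mutagenesis. The worm stock RB2355 carries a copper-importer mutation that is nearly harmless on OP50 but makes development take about twice as long on the K-12 strain HT115, without any knockdown. Something similar would have you mapping the dietary needs of the wrong gene. The evidence comes from one stock, so test your own directly.

Obtain a second allele of comparable strength, ideally made by CRISPR in your wild type. Bleach it, wild type and all four lines, then put eggs on OP50 and on pure BW25113. Avoid chunking, because even 1% OP50 can soften such a defect. Follow three replicates of over 50 animals to mid-L4, budgeting at least five days.

Keep a line that tracks the second allele on both diets. If all four lag while that allele grows normally, suspect a linked mutation and switch to the new allele. Then start the screen, comparing each bacterial deletion with parental BW25113.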